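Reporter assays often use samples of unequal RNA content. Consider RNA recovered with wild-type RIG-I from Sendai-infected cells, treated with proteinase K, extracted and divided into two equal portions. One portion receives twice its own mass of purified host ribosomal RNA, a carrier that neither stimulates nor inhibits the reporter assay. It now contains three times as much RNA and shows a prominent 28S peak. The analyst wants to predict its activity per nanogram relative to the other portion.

Simple dilution gives the right answer, which is about one-third. Relative activity per mass equals the original RNA mass divided by the sum of the original and carrier masses.

High yield and abundant 28S rRNA deserve more suspicion when they come from a hydrolysis-deficient RIG-I pulldown. In that case host RNA apparently occupies the protein during capture and excludes viral ligands, so activity falls nearly to background. Here the ribosomal RNA arrived after capture was complete and the protein had been digested. It had no opportunity to compete for the sensor, and both tubes hold the same amount of viral ligand.

Proceed with an ordinary dose comparison. Make a standard curve from the portion without carrier, transfect the supplemented portion under matched conditions, and subtract the signal from carrier-only wells. Convert readings to equivalent RNA masses before taking ratios, since reporter output need not be proportional to dose. Expect 300 ng of the supplemented sample to behave like about 100 ng of the original, and multiply its activity per nanogram by three to correct for the carrier.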